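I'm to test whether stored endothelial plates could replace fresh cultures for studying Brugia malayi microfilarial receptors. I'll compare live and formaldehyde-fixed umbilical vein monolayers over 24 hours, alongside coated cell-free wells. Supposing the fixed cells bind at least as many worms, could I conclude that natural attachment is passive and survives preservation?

Damaged worms sticking to plastic is the obvious worry, but my cell-free wells would reveal that.

What bothers me is assuming that inactivation only takes something away. A comparator can bring its own effect and cover a real difference. The "inactive" analogue CLR03 does this by injuring serum-starved fibroblasts, making its partner drug's inhibition seem nonspecific.

Fixation can inflate worm binding tenfold or more, so I could mistake artificial adhesion for preserved adhesion. Other labs' results vary, so I'll check, counting fixed plates as modified surfaces.

To test passivity, I'll titrate sodium azide on unfixed cells, treat for two hours at 37°C, and wash five times. I'll confirm inactivity and confluence then and at 24 hours. Only if those wells match live ones will I call metabolism unnecessary.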